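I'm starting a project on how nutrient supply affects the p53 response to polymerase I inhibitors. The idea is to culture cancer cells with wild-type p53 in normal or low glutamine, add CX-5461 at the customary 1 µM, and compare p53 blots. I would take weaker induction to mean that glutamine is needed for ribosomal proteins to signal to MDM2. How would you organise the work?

A p53 band is the end product of several events: ribosomal RNA production drops, uL5 and uL18 bind MDM2, and p53 escapes degradation. The band looks equally faint whether that sequence is interrupted or never starts.

Glutamine withdrawal suppresses the response to 1 µM in several cancer lines, and even 0.4 mM glutamine can be low enough. In deprived HCT116 cells, uL5 and uL18 are still synthesised, but pre-rRNA never falls. There, 10 µM restores both the fall and p53 induction. Whether more drug rescues other lines has to be tested.

Give your cells 16 hours in each medium with 10% fetal bovine serum, then 8 hours with vehicle, 1 µM or 10 µM. Include AMG 232 as a positive control. Pair every blot with RT-qPCR of the pre-rRNA 5′ external transcribed spacer, normalised to that medium's vehicle.

Stay with 1 µM if both readouts respond. If neither does, turn first to 10 µM and adopt it if both recover. Pursue a downstream block where pre-rRNA falls and p53 still stays flat.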